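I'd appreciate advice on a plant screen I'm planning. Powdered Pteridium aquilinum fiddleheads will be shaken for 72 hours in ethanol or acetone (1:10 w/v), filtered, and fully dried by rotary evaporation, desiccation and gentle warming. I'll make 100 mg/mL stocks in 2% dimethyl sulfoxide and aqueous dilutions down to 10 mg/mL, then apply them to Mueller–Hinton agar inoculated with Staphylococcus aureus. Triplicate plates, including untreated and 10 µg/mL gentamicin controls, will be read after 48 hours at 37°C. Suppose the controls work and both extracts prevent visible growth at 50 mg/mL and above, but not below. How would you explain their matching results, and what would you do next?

Untreated and gentamicin plates cannot reveal inhibition by something both extracts carry, and dimethyl sulfoxide is the obvious candidate. However, aqueous dilution to 50 mg/mL leaves only 1%, whereas preventing Staphylococcus aureus growth takes roughly 10% or more. Residual ethanol or acetone would likewise need to reach several percent, which is implausible after thorough drying and dilution.

The extract itself could act through bulk acidity or tannin-mediated protein binding. That is plausible at 5% solids, although it would still be inhibition by plant material, and it matters mainly for whether a useful antibiotic is present.

The likeliest explanation is that ethanol and acetone recover overlapping constituents, probably including phenolics, giving similarly weak antibacterial activity. A shared endpoint in a coarse dilution series does not establish identical composition or potency, and 50 mg/mL is the applied concentration, not necessarily that within the agar.

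The next step is broth microdilution with closer spacing, pH checks, extract-only blanks and a routine vehicle control, followed by subculture to distinguish killing from growth arrest. Comparing chromatographic profiles, removing tannins and testing fractions would then show whether the same constituents are responsible. Bracken contains the carcinogen ptaquiloside, so powder and extracts need careful containment.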